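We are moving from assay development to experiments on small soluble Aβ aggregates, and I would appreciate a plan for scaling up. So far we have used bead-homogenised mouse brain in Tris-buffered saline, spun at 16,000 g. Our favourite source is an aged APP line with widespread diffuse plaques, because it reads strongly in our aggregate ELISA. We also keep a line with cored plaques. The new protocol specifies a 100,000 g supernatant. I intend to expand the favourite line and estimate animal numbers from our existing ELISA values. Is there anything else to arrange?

Hold off on expanding that colony, because changing the spin may change which line is best. Much of your present signal probably comes from diffuse plaque fragments, shaken loose during homogenisation and too light to clear at 16,000 g. Ultracentrifugation would remove them. If this line's peptide aggregates quickly, it may also leave few small oligomers behind. The cored-plaque line loses most of its deposits in the first pellet, yet may retain more aggregate at 100,000 g. For the new work, it is the one I would favour provisionally.

First, lock down the buffer, tissue ratio, homogenisation, spin times and antibody pair. Values obtained under other conditions, including your existing ones, cannot set animal numbers.

Second, prepare 16,000 g supernatants from equal weights of age-matched tissue from both lines. Reserve a portion of each and take the rest through 100,000 g, recording the volumes.

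Third, run every fraction as a dilution series. Calculate 1 − C100/C16 from the concentrations after and before ultracentrifugation. This is the share of your familiar signal that the new protocol will throw away.

Fourth, multiply the 100,000 g supernatant volume obtainable per brain by the dilution factor that still meets your target signal. Expand the line with the higher value, and use that value to calculate how many animals you need.

Fifth, if you keep the old extract as an assay control and much of it proves sedimentable, treat it as suspended particles. Homogenise it identically each time, stir it during aliquoting and never respin it. Check the first tube against the last, and test a frozen one, with separate checks for prolonged storage.

Finally, repeat the comparison if you switch antibodies, since they differ in which aggregates they recognise. The reversal is documented only narrowly, and fragment release is an inference, so your own paired measurements should settle the breeding decision.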